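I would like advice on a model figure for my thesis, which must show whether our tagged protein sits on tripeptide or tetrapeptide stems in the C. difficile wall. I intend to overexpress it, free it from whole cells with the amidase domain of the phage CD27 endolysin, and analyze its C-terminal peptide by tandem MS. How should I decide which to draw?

Decide from fragments, because counting residues will mislead you. Stems released this way lack L-Ala and start at D-Glu. The main one ends in Ala and corresponds to a trimmed tetrapeptide, yet adds the same 372.164 Da as an untrimmed tripeptide.

The evidence covers one protein in one strain, so search for both forms and fragment yours, ignoring ions the protein itself explains. Draw a tetrapeptide-derived anchor if it loses Glu (129.043 Da) while keeping Ala and also loses 89.05 Da. Draw a tripeptide only if it loses 71.037 or 200.080 Da instead. Otherwise, leave the length unassigned.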